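A measurement overstates its target when it takes in something else that no blank accounts for. Close calipers on a small tumor in a mouse's cheek and you also grip muscle, so you can record a respectable volume with almost no tumor present. Measuring again just grips the muscle again. You need imaging to tell how much is really tumor.

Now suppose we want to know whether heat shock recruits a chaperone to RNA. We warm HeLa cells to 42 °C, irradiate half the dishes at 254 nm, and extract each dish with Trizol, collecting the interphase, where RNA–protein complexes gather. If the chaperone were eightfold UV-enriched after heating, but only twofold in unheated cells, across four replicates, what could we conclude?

We would be crediting everything in a layer to one of its occupants, and any other occupant inflates that figure. The interphase is our calipers, and uncrosslinked protein is our muscle. You might expect the unirradiated dishes to correct for it, but this extraction has a peculiarity: it recovers more free protein when crosslinked complexes are present. Those controls underestimate background in all four replicates, and we could announce recruitment of a protein that never binds.

So we have only a UV-enriched candidate. For each temperature, mix equal amounts of isotope-labeled irradiated and unirradiated cells before extraction. Calculate the bound-to-free ratio, (irradiated − unirradiated)/(2 × unirradiated), and require it to exceed 3 before comparing conditions. Then immunoblot equal aliquots with and without RNase, and claim binding only if digestion strengthens the chaperone's band at its normal mass.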